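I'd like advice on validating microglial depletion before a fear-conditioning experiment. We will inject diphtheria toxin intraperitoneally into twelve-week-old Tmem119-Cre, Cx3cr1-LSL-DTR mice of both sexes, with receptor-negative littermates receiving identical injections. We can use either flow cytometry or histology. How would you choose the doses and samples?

The usual concern is toxicity unrelated to the receptor, which your littermates already cover.

They cannot cover your reliance on two identity genes to pick one population out of an entire animal. Markers often have other owners that nobody examined. The protein MPP8, for example, is used to map the silencing complex HUSH, yet also binds the genome without it, so its signal can be assigned to the wrong complex.

Here the other owners are lung interstitial macrophages, which express both genes in adults. They are removed by 50 ng, whereas microglial reduction is established at about ten times that. Your depletion would look more selective than it is.

Let expression data from all organs determine your samples, with lung obligatory. Try 0, 50, 150 and 500 ng, collecting tissues on days 1, 3 and 7 and during your testing window. Day 1 matters because lung recovery after a low dose starts around day 3. Use flow cytometry for absolute counts, separating interstitial from alveolar macrophages.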